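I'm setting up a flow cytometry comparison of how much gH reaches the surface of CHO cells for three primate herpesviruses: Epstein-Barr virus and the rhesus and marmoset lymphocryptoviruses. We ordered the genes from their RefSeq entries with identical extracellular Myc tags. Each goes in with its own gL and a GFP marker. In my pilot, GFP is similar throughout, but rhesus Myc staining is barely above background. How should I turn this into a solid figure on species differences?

A figure made from this pilot could present a database error as a property of the rhesus virus. RefSeq rhesus lymphocryptovirus gH has three extra bases near codon 614, probably from misassembly. The reading frame survives, but the protein gains a residue and changes at several others, losing a cysteine and acquiring a proline. This version expresses very poorly, which will affect a cytometer's readout just as it does a blot. Matched tags, similar GFP and high overall identity cannot rule it out.

I would work in this order.

1. Trace all three records to their original submissions. RefSeq usually copies one submission, so agreement between those two proves nothing.
2. Find an independently determined sequence for each, ideally from the same strain. For rhesus, use the long-read sequence. Where none exists, sequence the gene from source DNA, since your plasmid will merely repeat the design.
3. Align both versions of each protein with several homologues and examine every disagreement. Watch for clustered mismatches beside a gap, missing conserved cysteines and new prolines.
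4. Read the native DNA at those sites, because neighbouring insertions or deletions can shift the frame and then restore it.
5. Choose the version backed by independent reads and conservation. Rebuild rhesus gH, changing only the disputed segment.
6. Run old and corrected rhesus constructs beside the other two, keeping vector, tag and gL partners as before. Gate live single cells with matched GFP, keep signals on scale, and compare background-subtracted median Myc fluorescence across separate transfections.

If the correction restores staining, that segment explains the deficit. Otherwise, examine gL expression, total and insoluble gH, and real trafficking differences.

The evidence concerns this one gene and supplies no fold change, so measure your own. Misfolding through a lost disulfide is plausible but untested, and the corrected protein may still differ from its relatives.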